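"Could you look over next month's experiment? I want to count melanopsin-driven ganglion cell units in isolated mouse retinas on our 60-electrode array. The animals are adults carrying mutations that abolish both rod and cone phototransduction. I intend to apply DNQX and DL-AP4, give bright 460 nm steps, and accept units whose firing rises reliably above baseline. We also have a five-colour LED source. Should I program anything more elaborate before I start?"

Your plan fits these animals. In red-cone mice with working photoreceptors, brief steps under blockade can miss units that a drug-free comparison of cone-matched spectra finds. That gain differs between labs and needs checking locally.

Your mice, however, have no functioning rods or cones. There is no cone response to match, and light-evoked firing already points to melanopsin. Describe your count as units with detectable responses, since spikes cannot reveal currents too weak to alter firing. Go ahead with the blue steps and your baseline comparison.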